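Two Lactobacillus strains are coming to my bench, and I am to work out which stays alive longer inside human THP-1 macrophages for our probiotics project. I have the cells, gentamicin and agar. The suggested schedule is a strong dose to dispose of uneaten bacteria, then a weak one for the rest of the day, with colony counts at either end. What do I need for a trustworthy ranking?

That weak dose needs checking. In mouse marrow-derived macrophages, kanamycin too dilute to kill much in medium lowers counts of two Burkholderia species that otherwise grow alike, penalising the more sensitive one most. Whether this carries over to my system isn't established.

After a brief kill and thorough washing, I'll split each strain's wells between weak gentamicin and none, then compare survival from baseline. Supernatants get plated too, in case bacteria regrow outside. If both survival and the strain gap are unchanged, gentamicin can stay. If either moves, I'm dropping it.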